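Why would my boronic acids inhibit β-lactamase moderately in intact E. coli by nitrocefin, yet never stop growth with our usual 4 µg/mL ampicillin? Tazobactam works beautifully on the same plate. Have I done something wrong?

Probably not, but 4 µg/mL ampicillin is likely too little to reveal a moderate inhibitor. Tazobactam working shows only that your strain, ampicillin and plate can detect rescue by a strong one, and this pattern is common with early boronic acids.

With so little ampicillin, even partly inhibited enzyme can protect the cells. If your strain makes TEM-1 from a high-copy plasmid, its ampicillin MIC may exceed 1,000 µg/mL, so getting down to 4 µg/mL could take over 99% inhibition. That concentration is also around the MIC of E. coli with no β-lactamase at all, which leaves almost no margin. Boronic acids bind reversibly, and the remaining free enzyme clears the ampicillin overnight, whereas tazobactam progressively inactivates it.

Next comes limited access to the periplasm, through poor entry or efflux. Some of your nitrocefin signal may come from leaked enzyme, which is easier to inhibit, so compare freshly washed cells with their supernatant. Less likely, the compounds are being lost in the medium through oxidation, precipitation or binding to sugars. Incubate them in broth overnight and repeat the nitrocefin assay against fresh solutions.

The most useful next experiment is a checkerboard. Run twofold ampicillin dilutions from 2 to 2,048 µg/mL against inhibitor at 0, 10, 30 and 100 µM, with about 5 × 10⁵ CFU/mL, since a heavy inoculum can hide rescue. Keep DMSO at 1% or less, and include compound alone, tazobactam at 4 µg/mL and the host without the enzyme. A reproducible fourfold fall in MIC, seen only in the producer, is real potentiation. Your present assay would miss even a drop from 1,024 to 64 µg/mL.

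If nothing shifts, try a lower-expressing construct, then a tolC mutant or a subinhibitory dose of polymyxin B nonapeptide. Rescue with the first suggests that you need more potency, while the others point to efflux and entry respectively. For routine screening, use ampicillin at a quarter to an eighth of your strain's MIC, and record growth curves if you can, because weak inhibitors often show up as a longer lag.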